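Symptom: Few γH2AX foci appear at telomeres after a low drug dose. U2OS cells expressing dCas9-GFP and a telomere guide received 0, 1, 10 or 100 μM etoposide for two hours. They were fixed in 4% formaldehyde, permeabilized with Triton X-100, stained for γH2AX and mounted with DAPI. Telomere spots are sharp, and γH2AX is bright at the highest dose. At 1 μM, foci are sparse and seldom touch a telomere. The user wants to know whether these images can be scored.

Score the images as usual. Sparse γH2AX is suspect when cells meet methanol:acetic acid before the antibodies, as they can in Cas9-based FISH. That fixative extracts histones, and the remedy is to complete staining on methanol-fixed cells before adding it. Here, expressed dCas9-GFP marks the telomeres and the fixative is formaldehyde. The cells never encountered acid, so there is no reason to reorder anything.

1. Collect z-stacks through whole nuclei with identical settings for every dose. Choose an exposure that does not saturate the brightest sample.
2. Inspect a secondary-only control for background and single-color controls for bleed-through. Check channel alignment with multicolor beads.
3. Outline nuclei using DAPI, excluding any that are cut by the image edge or clearly apoptotic.
4. Set spot detection thresholds using untreated and clearly damaged cells, then hold them constant across the experiment.
5. Count γH2AX foci and telomere spots in each nucleus with the sample labels hidden. Start with about 50 cells per condition per replicate, and add more if the variance requires it.
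6. Calculate the fraction of telomere spots overlapping a focus, using one distance cutoff throughout.
7. Estimate chance overlap by randomizing focus positions within each nucleus. Crowded nuclei at high doses will show more accidental contacts.
8. Compare doses using the means of independent replicates.

If the controls are clean, take the low-dose images at face value. Mild treatment makes fewer breaks, and telomeres occupy very little of the genome, so rare overlap is reasonable.

Should you later move to FISH that requires acid, be aware that labs differ in how well completed staining survives, and check it against methanol-only coverslips. For the present samples, confirming that total counts rise with dose is the appropriate routine check.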